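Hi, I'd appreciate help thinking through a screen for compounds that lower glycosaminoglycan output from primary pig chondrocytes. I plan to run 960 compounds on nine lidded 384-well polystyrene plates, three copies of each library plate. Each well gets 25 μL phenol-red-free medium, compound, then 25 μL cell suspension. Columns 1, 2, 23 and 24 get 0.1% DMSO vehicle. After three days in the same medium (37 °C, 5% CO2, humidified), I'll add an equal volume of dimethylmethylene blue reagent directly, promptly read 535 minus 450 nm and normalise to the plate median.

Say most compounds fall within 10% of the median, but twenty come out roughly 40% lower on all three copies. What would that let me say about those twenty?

Dimethylmethylene blue changes colour on binding sulfated glycosaminoglycans, so adding it directly reports the accessible material accumulated in each well over three days. Edge wells may lose some water, and copies with the same layout would share that effect. However, evaporation leaves the glycosaminoglycan behind, and the shorter light path largely offsets its higher concentration.

Position would therefore have to change the cells' output substantially to explain a 40% drop. Your compounds avoid the outer columns, most read within 10% of the median, and an edge effect that severe should depress whole outer rows and the vehicle columns. Rows A and P alone hold about 120 of your compounds, so it is a poor explanation for twenty distinct low values.

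You can call those twenty reproducible primary hits that lower the glycosaminoglycan signal by roughly 40% at the tested concentration, a hit rate of about 2%. Take them into the usual dose-response follow-up, with viability and cell-free dye measurements, to learn which specifically reduce output from living cells.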